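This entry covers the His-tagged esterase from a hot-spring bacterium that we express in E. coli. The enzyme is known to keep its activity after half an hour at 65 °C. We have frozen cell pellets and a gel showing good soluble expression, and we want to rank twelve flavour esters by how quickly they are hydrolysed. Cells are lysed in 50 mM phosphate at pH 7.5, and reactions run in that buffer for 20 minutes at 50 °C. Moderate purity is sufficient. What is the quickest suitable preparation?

Use heat enrichment. It can cause trouble when an enzyme heated at neutral pH is then moved into acid, where a preparation that looked soluble may largely precipitate. That concern rests on limited evidence from one archaeal reductase, for which unheated metal-affinity purification is the better choice. Our esterase stays at pH 7.5 from lysis to assay, so it never meets that shift.

1. Calculate the requirement as mg = µM × mL × kDa / 1000, using the final enzyme concentration and total reaction volume. Include controls and a pilot so that one batch covers the whole comparison.
2. Lyse the cells in the phosphate buffer and centrifuge to remove debris. Leave out PMSF, which can inactivate serine esterases. Treat empty-vector cells alike to reveal any host activity.
3. Heat a small portion at 65 °C for 30 minutes. Most E. coli proteins unfold and aggregate at this temperature, while the esterase survives.
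4. Cool it on ice, centrifuge, and keep the supernatant. Check it on a gel and estimate the esterase concentration from its band, because total protein includes the remaining host proteins.
5. Hold an aliquot at the working concentration, pH 7.5 and 50 °C for 20 minutes. Centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm hydrolysis of a known substrate. This small pilot shows whether the enzyme is soluble and active under the conditions that matter.
6. Once the pilot passes, heat and clarify the remaining lysate in the same way, making sure that the larger volume reaches temperature.
7. Assay the twelve esters alongside empty-vector and enzyme-free controls. Subtract the background and rank the initial rates as usual, since esters can also hydrolyse slowly on their own.

There is no reason to add a resin step for this screen.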